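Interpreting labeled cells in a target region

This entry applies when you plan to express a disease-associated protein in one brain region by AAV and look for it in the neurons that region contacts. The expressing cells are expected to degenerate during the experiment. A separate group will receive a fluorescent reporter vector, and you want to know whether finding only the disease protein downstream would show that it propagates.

It would not, because the reporter-only group tests intact axons. With AAV2/9 P301L tau in the mouse lateral perforant pathway, degeneration brings a co-injected reporter into target neurons, while even a higher dose of reporter alone stays confined. Vector release from dying terminals is the favored explanation, with protein leakage still possible. Check any other degenerating projection as well.

Compare reporter plus test vector with reporter plus harmless vector. Match reporter dose, total particles, capsid, promoter and timing, and measure source survival and terminal loss.

If downstream reporter mainly accompanies degeneration, a nonspecific route exists, though this does not identify it.

If both groups show similar labeling, suspect injection spillover or transfer from intact axons.

If only the test protein appears, the reporter may be shorter-lived or harder to see. Test labeled cells for transgene RNA by in situ hybridization. Transcripts point to vector transfer. Their absence favors protein uptake, specific or otherwise, provided weakly transduced neurons test positive.

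Whenever reporter appears downstream, report the labeling and withhold the claim of protein-specific propagation.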